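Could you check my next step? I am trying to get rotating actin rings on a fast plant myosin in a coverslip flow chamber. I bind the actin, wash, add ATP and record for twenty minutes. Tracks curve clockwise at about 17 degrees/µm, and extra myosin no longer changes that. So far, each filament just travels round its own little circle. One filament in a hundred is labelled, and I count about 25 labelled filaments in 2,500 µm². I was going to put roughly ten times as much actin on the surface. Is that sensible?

Yes, add more. Extra actin works against rings when the surface already carries several tens of filaments per µm², where crowding appears to preserve streams along the filling direction. Your count gives 25/(2,500 × 0.01) = 1 filament/µm², well below the roughly 5–20 at which collective movement begins. Your filaments simply meet too rarely, which fits their independent circling. Make the tenfold increase, recount because binding may not scale with concentration, and continue towards 15 if needed. Keep your washing and recording routine, and look for stationary, rotating rings from ten minutes onward.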